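Organisms kept artificially often yield to challenges that they would survive in their real setting.

Wheat that resists bunt, a fungal disease, in the field can become infected after weeks of artificial chilling and greenhouse growth. The long cold probably weakens some resistances while helping the fungus.

Staphylococcus aureus stops growing in broth containing targocil, which blocks export of a wall polymer. In serum, even far higher doses can fail to prevent that polymer building up. The reason is unknown, so these cases share only a pattern.

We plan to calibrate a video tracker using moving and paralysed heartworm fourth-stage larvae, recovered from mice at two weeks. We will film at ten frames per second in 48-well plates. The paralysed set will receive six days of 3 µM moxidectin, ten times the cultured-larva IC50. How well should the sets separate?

The dose assumes that vulnerability survives a change of setting, although artificial conditions tend to inflate it.

- Greenhouse and broth match larval culture.
- Field and serum match the mouse.
- Fungus and targocil match moxidectin.

Expect poor separation, for which the tracker might wrongly be blamed.

Cultured larvae move but are stunted, which probably explains their IC50 of about 0.3 µM. Mouse-reared larvae need roughly 50–65 µM. Before calibrating, extend the doses through 10, 30, 60 and 100 µM, adding 200–300 µM only if it stays dissolved. Even the top dose may leave some moving, so confirm paralysis by eye.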